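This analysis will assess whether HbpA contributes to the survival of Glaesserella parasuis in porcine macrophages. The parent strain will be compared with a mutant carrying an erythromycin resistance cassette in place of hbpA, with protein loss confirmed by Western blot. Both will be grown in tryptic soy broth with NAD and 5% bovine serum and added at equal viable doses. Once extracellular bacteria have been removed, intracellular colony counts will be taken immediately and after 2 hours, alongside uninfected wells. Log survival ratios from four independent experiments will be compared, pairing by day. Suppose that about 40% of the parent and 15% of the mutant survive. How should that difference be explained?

Let's follow one bacterium. It leaves rich broth, meets a macrophage, is engulfed and waits while its extracellular neighbours are removed. By our first count it is already in a phagosome, facing oxidants, falling pH and scarce nutrients. Because we divide the later count by this one, differences in attachment or uptake largely cancel, and we measure how it fares over the next two hours.

Could the mutant simply be a slower grower? The gap between 40% and 15% is about 2.7-fold, or 1.4 doublings. For growth alone to explain it, the parent would need that many extra divisions in two hours. Even with a rough broth doubling time of an hour, a mutant growing 20% slower would lose only 0.4 doublings, or about 1.3-fold. Our bacterium is fastidious, has just lost its supplemented broth and belongs to a shrinking population, so it is probably dividing far more slowly than that. Growth is an unlikely explanation, provided we harvest both strains at a comparable phase.

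Could it be suffering from something besides the missing protein? The cassette might disturb a neighbouring gene, which our Western blot would not reveal. That would have to impair stress survival substantially, and nothing here suggests it does. Loss of HbpA is the simpler cause, and restoring the gene would confirm the attribution.

So, if the paired log ratios agree across days, we should read this as HbpA contributing to survival inside porcine macrophages, with the mutant surviving about 0.43 log units less well, most likely because it is killed faster. The protection is partial, since even the parent loses 60%. Impaired nutrient uptake or weaker tolerance of oxidative stress could underlie it, but these counts do not identify the mechanism.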